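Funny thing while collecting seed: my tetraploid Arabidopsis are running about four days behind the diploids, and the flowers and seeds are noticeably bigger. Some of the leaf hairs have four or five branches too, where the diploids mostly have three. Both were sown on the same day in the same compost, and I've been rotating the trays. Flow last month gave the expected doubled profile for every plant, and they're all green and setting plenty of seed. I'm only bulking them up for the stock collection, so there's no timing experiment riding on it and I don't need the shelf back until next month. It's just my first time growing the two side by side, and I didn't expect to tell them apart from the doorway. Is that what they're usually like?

Yes, that's just what tetraploid Arabidopsis are usually like. Doubling the genome makes cells larger, giving bigger flowers and seeds, and extra trichome branches and a few days' delay are both typical. With the flow results and good seed set, there's nothing to fix.

Give them an extra week or so to ripen and dry, then harvest as usual. Check that the bigger seeds pass through your sieve before you throw out the chaff, and put the ploidy on each packet.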